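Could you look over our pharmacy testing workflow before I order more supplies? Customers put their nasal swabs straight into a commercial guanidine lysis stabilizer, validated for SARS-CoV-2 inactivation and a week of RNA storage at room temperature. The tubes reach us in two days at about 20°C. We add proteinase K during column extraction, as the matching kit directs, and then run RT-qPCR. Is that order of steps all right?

Nasal fluid contains RNases that can destroy viral RNA in transit wherever the liquid leaves them active. In water or ordinary medium, waiting until receipt to add proteinase K permits that damage and means opening infectious tubes, which is the reason to prefill with enzyme water. Your swabs, however, enter a stabilizer that already denatures RNases and inactivates virus, and they arrive well within its limits. Keep your present order. Add the enzyme when the kit specifies, complete the purification to remove guanidine, and amplify with your usual controls.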